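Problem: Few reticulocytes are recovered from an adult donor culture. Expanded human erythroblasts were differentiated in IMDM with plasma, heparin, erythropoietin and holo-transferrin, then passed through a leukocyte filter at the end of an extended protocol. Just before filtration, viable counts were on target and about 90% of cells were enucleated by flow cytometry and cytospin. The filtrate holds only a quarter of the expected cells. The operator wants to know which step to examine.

Troubleshoot the filtration as usual. IMDM can limit differentiation even with plasma added, so poor enucleation and low counts in the flask around day 8 would call for a comparison with human plasma-like medium. This flask, however, held plenty of cells, and nearly all had enucleated. The shortage arose afterward. Count reticulocytes in the load, filtrate, rinse and final pellet to locate the loss. Then check filter priming, clumping, cell load, rinse volume and centrifuge settings against your procedure. Keep the culture medium as it is.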